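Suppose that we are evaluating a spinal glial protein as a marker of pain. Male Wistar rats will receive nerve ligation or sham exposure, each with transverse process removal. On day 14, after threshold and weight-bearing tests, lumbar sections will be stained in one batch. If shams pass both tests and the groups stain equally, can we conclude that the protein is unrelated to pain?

Notice that the design contains no untouched baseline. Two interventions that push the same way can finish level, with both far from normal. In splicing reporters, a real suppressor looks inactive when the supposedly neutral comparison sequence happens to suppress splicing too.

Here the surgical exposure might raise the protein in both groups, and we would discard a useful marker. Such masking in tissue is unproven, but our conclusion requires pain-free shams.

Neither test establishes that. Day-14 shams can pass both and still be hyperalgesic in the operated-side paw. Because the evidence across laboratories is mixed, measure it in this cohort. Include age-matched naive rats, and test everyone before surgery and on day 14 with filaments from about 0.008 to 100 g. Grade each reaction from 0 (none) to 4 (licking or biting). Compare sham and naive changes in area under the curve beyond the preoperative threshold, and stain naive tissue whatever the outcome.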